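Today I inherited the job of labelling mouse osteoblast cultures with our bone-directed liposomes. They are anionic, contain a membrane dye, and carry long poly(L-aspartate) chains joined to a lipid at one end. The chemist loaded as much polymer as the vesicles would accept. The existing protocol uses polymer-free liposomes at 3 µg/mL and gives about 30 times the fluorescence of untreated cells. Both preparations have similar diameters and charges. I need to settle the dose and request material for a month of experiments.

I am tempted to treat the old signal as the worst case, but that would be unsafe. The polymer-free particles bind by themselves, and crowded chains could cover the surface responsible.

First, I will confirm the chain length and attachment. Poly(L-glutamate), a close relative, can lower association about tenfold when densely end-grafted, yet raise it about tenfold when adsorbed over poly(L-arginine). Those figures are known for just one ovarian cancer line. Anchored hyaluronan can increase uptake in cells rich in its receptor, so I cannot assign even a direction to our polymer without measuring it.

Second, I will ask for the actual polymer-to-lipid ratio and evidence that the vesicles are intact. With poly(L-glutamate), discs or micelles appear above roughly 0.15 by weight, although our limit may differ. Gaps of several nanometres between anchors would not reassure me, because long charged chains can reach across them.

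Third comes the comparison that decides everything. One osteoblast plate will hold untreated wells, polymer-free liposomes at 3 µg/mL, and coated liposomes at 3, 9, 30 and 60 µg/mL. Incubation and washing will be identical, and cell-free wells will show what sticks to the plastic.

Fourth, I will subtract autofluorescence and divide each reading by particle brightness and dose. Within the linear range, the coated value divided by the polymer-free value is my relative association, r.

Fifth, I will turn r into a dose. At the old concentration, I expect 1 + 29r times background, and matching the old signal should take about 3/r µg/mL. If r were 0.2, that would mean about seven times background and a dose of 15 µg/mL. Saturation could defeat this scaling, so I will interpolate from the measured curve and check viability there.

Finally, if the curve flattens too low, I will return to bare particles or test a layered coating. Today I will request only pilot material.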